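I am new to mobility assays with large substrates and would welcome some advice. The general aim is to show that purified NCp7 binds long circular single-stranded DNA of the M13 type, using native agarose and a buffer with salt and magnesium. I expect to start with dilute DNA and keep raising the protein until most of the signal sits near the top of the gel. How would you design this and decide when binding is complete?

What stands out is the pairing of mature NCp7 with a long single-stranded circle. Free, that DNA is a loose coil that moves through agarose with difficulty. NCp7 draws it together, and the complex migrates faster than the DNA alone. Signal near the top of the gel appears when compact particles go on to stick to one another, so your proposed endpoint would measure aggregation.

Work in protein per nucleotide. DNA at 1 ng/µL supplies about 3 µM nucleotides, which puts one protein per 10 at 0.3 µM. Space your additions from zero to slightly beyond one per 8. Include 100 mM NaCl and 1 mM MgCl₂, since too little of either encourages clumping, while too much competes with the protein. Use intact circles, because linear strands aggregate more readily.

After 30 minutes at 37 °C, run the samples on 1% agarose beside identically treated DNA without protein. Should they trail, lower protein and DNA together at one per 10. Call binding complete where the leading band gains no more speed.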